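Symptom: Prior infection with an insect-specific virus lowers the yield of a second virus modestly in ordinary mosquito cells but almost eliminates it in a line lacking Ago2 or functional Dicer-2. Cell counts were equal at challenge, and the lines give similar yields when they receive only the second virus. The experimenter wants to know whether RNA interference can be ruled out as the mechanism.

Measure what the first virus alone does to each line before ruling anything out. A normally benign infection can become destructive without RNA interference, leaving cells unable to support the challenger. Injury may start around days three to four and be severe within a week, so counts at challenge can miss it. Controls lacking the first virus miss it entirely.

**Check:** Keep infected and mock wells until the planned harvest. Examine the monolayers, run MTT, and express each infected signal as a percentage of the same line's mock. Tabulate this beside log10(challenge-only titre / pre-infected titre).

**If the deficient line is sicker:** Attribute its extra suppression provisionally to cytopathic effects. Do not call the gene dispensable or say that it opposes exclusion, because injury could be covering for a missing mechanism. Move the main experiments into competent cells.

**If both remain comparably healthy:** Interpret the titres normally.

**If no check is possible:** Name damage as the leading untested explanation. How widely it occurs across viruses is not well established.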